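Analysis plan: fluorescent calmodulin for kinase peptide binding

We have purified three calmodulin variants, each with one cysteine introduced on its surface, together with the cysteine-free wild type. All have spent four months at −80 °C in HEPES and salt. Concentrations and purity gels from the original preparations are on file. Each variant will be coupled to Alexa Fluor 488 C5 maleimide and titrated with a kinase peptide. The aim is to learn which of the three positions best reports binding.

A variant will enter the comparison only after we have shown that its cysteine was reduced before labeling and carries the dye afterward.

Stored surface cysteines can form disulfide dimers, some of which withstand TCEP. With little thiol available, prolonged incubation puts maleimide on lysines and the amino terminus. The product can still respond to a binding partner, so neither fluorescence nor a good titration will count as evidence of position.

1. **Establish reduction.** Untreated and reduced aliquots of every variant will be compared by nonreducing SDS-PAGE, starting with 10 mM DTT for 30 minutes at room temperature. If a band persists at twice the monomer mass, we will vary concentration and time. TCEP resistance is unexplained and has little documentation beyond cytochrome b5, so TCEP will be allowed wherever this gel shows that it works.
2. **Prepare the batch.** We will apply the conditions that gave essentially all monomer, desalt thoroughly because DTT consumes maleimide, and proceed immediately to limit reoxidation.
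3. **Label.** Variants and wild type will receive a fivefold molar excess of dye for two hours at room temperature, pH 7.4, followed by removal of free dye. Wild type must remain nearly unlabeled.
4. **Measure incorporation.** Dye molarity will be calculated as A493/(72,000 M⁻¹ cm⁻¹ × path length in cm) and should roughly equal protein molarity. A low ratio will prompt checks of reduction and desalting, with no increase in dye or time. A fluorescent dimer that DTT splits will be taken as evidence of attachment elsewhere.
5. **Assign the site.** Because intact mass only counts dyes, tryptic digests will undergo tandem mass spectrometry. The search will allow +698.099 Da and the hydrolyzed adduct, +716.110 Da, on cysteine, lysine and the amino terminus.

Preparations with dye on anything other than the cysteine will be remade before titration.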